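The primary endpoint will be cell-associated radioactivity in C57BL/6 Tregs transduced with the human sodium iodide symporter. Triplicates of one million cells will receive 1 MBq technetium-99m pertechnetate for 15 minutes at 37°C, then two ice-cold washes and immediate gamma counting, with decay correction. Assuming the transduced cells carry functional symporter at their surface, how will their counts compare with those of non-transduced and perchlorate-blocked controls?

The symporter uses the sodium gradient to concentrate pertechnetate inside the cell. Non-transduced Tregs have essentially no such transport, and perchlorate competitively blocks it, so both controls will report only passive entry and tracer left after washing. Cold, quick washes will limit efflux from the transduced cells.

Could the accumulated tracer damage the Tregs enough to distort these counts? It would have to disable transport or make membranes leaky before the washes finish. Fifteen minutes at this activity should deliver, very roughly, a fraction of a gray, and any resulting apoptosis or change in phenotype would take hours to days. The cells will have been counted long before then, and suppressive function does not enter into the measurement.

We will therefore express decay-corrected counts as a percentage of added activity per million cells and read the perchlorate-sensitive portion as symporter-mediated uptake. Transduced Tregs should give far higher counts than non-transduced cells, probably by roughly tenfold or more, and perchlorate should bring them down to about the non-transduced level.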